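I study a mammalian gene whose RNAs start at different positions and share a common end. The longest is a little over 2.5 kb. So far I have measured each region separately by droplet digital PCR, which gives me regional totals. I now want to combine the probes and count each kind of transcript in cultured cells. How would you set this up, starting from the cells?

Each droplet reports the regions present on whatever templates landed inside it. Its pattern identifies a transcript only if that RNA survived extraction and was copied in one piece. Breakage, multiple priming sites and early enzyme stops all create false short forms.

This can happen with reverse transcription inside droplets (one-step) or beforehand (two-step), and labs' experiences conflict for reasons still unknown. For two regions on purified synthetic RNA, Poisson-corrected one-step can get near electrophoresis even at 9 kb, where hexamer or oligo(dT) two-step can lose linkage. For your transcripts, use this two-step plan, which has support to nearly 3 kb.

1. Keep extraction cold, mix by gentle pipetting, and aim for an integrity number over 9.
2. Design just one gene-specific primer, immediately downstream of your last amplicon. This is the crucial choice, so add neither hexamers nor other reverse primers.
3. Use it to copy about 500 ng of DNase-treated RNA with SuperScript IV.
4. Titrate the cDNA so that more than 80% of droplets stay completely negative.
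5. Prepare 20 µL reactions containing 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix and 4 mM DTT, with primers at 900 nM and probes at 250 nM each. If two probes share a dye, raise one to 500 nM. Make droplets, seal and cycle.
6. Sort droplets by pattern. If a fraction f of all droplets shows every signal, complete copies per droplet are about −ln(1 − f). Divide by droplet volume, multiply by the dilution factor, and confirm that the complete share survives further dilution.
7. Validate before interpreting. Full-length DNA should give below roughly 6% partial patterns, a synthetic RNA's Poisson-corrected integrity should resemble its electrophoresis result, and long-form knockdown should leave short forms unchanged.

Your counts cover only molecules retaining the priming site, and absolute full-length conversion efficiency remains unmeasured.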